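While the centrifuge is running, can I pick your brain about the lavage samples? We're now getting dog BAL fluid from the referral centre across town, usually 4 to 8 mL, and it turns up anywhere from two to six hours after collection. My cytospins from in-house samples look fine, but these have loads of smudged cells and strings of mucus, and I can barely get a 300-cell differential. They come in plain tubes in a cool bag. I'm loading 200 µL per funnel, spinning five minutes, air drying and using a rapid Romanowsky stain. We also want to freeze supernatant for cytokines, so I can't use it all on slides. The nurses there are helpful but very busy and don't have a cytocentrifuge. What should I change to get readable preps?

The likeliest problem is cells deteriorating in saline during the journey, with mucus trapping the survivors. I'd protect a cytology portion at collection and wash it before spinning.

Send the nurses prelabelled kits. Ask them to mix the sample gently, put 1 to 2 mL into an appropriately sized EDTA tube and leave the rest plain for cytokines, taking any culture sample from the plain portion. Both should go straight into the fridge and travel at about 4 °C, wrapped so they don't touch frozen packs. Have them note the collection time, and avoid formalin, which spoils Romanowsky staining.

On arrival, spin both at 300 to 400 g for ten minutes at 4 °C. Freeze the plain supernatant in small aliquots at minus 80 °C, and record the delay, as it can affect cytokines too. Gently resuspend the cytology pellet in cold PBS with 1 to 2% BSA, which cushions fragile cells. The plain pellet gives you spare cells at no cost in supernatant.

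Lift out the mucus strands and make a squash prep of them, since they can hold organisms and inflammatory cells. If the suspension is still stringy, pass it through a 70 to 100 µm strainer, and treat your in-house samples alike because filtering can shift the differential. Count the cells and load about 50,000 to 100,000 per funnel in your 200 µL. Spin at roughly 500 to 800 rpm on a Shandon-type machine for five minutes with low acceleration, then dry quickly under a fan.

To see what matters, compare your current method with the new one on the next sample, and check trypan blue viability on arrival. Good viability with smudged slides points to the spin, while poor viability points to transport. In that case, try adding about 10% serum to the cytology tube at collection and arrange an earlier courier. Failing that, the nurses can make sediment smears using an ordinary urine centrifuge and send them air dried, outside the cool bag.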